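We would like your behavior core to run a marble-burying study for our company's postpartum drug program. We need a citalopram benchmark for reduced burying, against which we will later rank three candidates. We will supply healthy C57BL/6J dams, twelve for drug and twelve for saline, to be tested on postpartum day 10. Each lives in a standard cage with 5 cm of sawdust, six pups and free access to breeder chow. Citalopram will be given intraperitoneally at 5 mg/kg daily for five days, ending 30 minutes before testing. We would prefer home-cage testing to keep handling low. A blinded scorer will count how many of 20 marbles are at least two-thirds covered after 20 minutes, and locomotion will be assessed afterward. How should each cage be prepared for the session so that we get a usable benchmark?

Can I simply level the sawdust and add marbles? That keeps handling low, but each cage also holds six pups. A dam may spend the session nursing, retrieving or heaping bedding around them. If citalopram changes her time on the nest, the count could shift without any change in her tendency to bury.

Would the controls catch that? Saline dams and blinding would not, because the difference would be a real drug effect on another behavior. Nor would normal locomotion afterward tell me whether she had been nursing during the test. The three candidates might each affect maternal care differently, which could distort their ranking.

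Does removing the litter create a worse problem? Separation may provoke searching and digging, and the drug could alter that too. However, dams normally leave their pups for short spells, the separation can be identical across groups, and ten-day-old pups tolerate it well if kept warm. I prefer that to leaving nursing in direct competition with burying.

Do I need a fresh cage, then? That would add novelty and handling without solving anything further. The existing 5 cm of sawdust is deep enough, and free feeding makes hunger an unlikely reason to dig.

So what would I do? I would test each dam in her home cage without her litter. Immediately before the session, move the pups and nest to a warmed container out of earshot, level the sawdust to 5 cm, and set the 20 marbles in an even grid. After 20 minutes, lift her out for the locomotion test, score and remove the marbles, then reunite the family. Keep the separation timing identical for every group, including the later candidates.

I expect citalopram to reduce burying. I am fairly confident in this preparation, but only moderately sure that 5 mg/kg will give a large effect in lactating dams.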